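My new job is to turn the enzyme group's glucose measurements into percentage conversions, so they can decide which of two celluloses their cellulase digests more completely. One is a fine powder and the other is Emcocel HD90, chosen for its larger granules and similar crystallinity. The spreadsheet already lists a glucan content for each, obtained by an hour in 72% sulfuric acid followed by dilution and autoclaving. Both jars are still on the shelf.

Conversion is 100 × 0.90 × glucose released ÷ glucan supplied, so I need to trust that denominator. HD90's agglomerates can survive a one-hour swell, and matching crystallinity doesn't protect me. An underestimated glucan content would make the enzyme look better on HD90 than it is.

I'll remeasure composition first, on a ball-milled, dried subsample. Triplicate 5 mg portions will get 50 µL of 72% acid and four hours at room temperature, with occasional mixing. Then I'll add 1.45 mL of water, autoclave for an hour at 121 °C with recovery standards, spin, inspect for pellets and measure the sugars.

Four hours isn't well established, so I'll include one-hour tubes and the fine powder. If glucose climbs while xylose and mannose stay put, I'll replace the old denominator. Lower xylose would warn me of degradation.

I must express the recovery-corrected anhydro sugars per weighed dry mass, without scaling to 100%. They may still fall several percent short. In that case I'll check lignin and extractives, disclose the remainder, and avoid ranking the substrates on a difference smaller than that uncertainty.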